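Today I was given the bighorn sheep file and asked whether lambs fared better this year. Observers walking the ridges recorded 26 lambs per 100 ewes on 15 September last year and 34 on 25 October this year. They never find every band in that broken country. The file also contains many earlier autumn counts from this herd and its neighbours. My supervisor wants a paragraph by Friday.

A ratio of young to females reflects which animals were seen as well as which are alive. Caribou ratios can go up over autumn while calves are dying, perhaps because mothers join visible groups last. I do not know that sheep behave this way, but I cannot assume October was the tougher test.

So I need a slope from the sheep records themselves. I will fit lamb ratio = intercept + b × day + c × year, letting herds have random intercepts and splitting growth years from decline years. If the counts grew steadily later over time, I may be unable to isolate b, and must say so.

Assuming the records cover 15 September, I will use that as my reference. This year's figure becomes 34 − 40b, which equals last year's if b is 0.2.

Both confidence limits go through that calculation, along with the counts' sampling error. A nonsignificant slope stays in, because its upper limit might still explain all eight lambs. Friday's paragraph will claim improvement only if the gap outlasts those checks and spring lambing rates do not account for it.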